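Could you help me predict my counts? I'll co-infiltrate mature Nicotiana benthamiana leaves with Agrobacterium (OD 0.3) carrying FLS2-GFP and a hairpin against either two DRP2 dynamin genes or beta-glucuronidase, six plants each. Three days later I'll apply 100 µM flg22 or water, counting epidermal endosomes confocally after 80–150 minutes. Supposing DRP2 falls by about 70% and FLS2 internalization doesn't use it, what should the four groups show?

Without ligand, FLS2-GFP sits mainly at the plasma membrane. Flg22 drives it into endosomes, and 80–150 minutes is a suitable window for seeing them. If this route doesn't use DRP2, knockdown could lower the counts only indirectly.

The main candidate is cell death, since DRP2 is essential for development. To distort the comparison, a substantial share of imaged cells would have to be dead or failing. That requirement for DRP2, however, is most acute in dividing and growing cells. Mature epidermal cells have finished dividing, retain about 30% of their DRP2, and face depletion for under three days. Widespread death is therefore unlikely, and collapsed cells would be obvious from their loss of a smooth GFP outline.

Agrobacterium might also seem able to trigger internalization beforehand, but its divergent flg22 sequence is poorly recognized by FLS2, and all groups receive the same inoculum.

Both water groups should therefore show few endosomes, while both flg22 groups should show a clear increase of similar size, roughly severalfold. Absolute counts will depend on expression and imaging depth, but the flg22-induced increase with the DRP2 hairpin should be about equal to that with the beta-glucuronidase hairpin.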